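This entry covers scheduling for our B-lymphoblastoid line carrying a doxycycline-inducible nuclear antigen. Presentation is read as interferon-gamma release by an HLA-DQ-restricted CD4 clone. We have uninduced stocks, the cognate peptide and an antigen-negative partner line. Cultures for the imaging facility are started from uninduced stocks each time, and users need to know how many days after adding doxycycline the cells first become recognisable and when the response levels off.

Use an ordinary induction time course. Induction misleads when the question is how quickly cells already presenting an antigen replace their class II epitopes, because it adds the time needed to accumulate protein. That question calls for a 20-minute cold acid strip and reculture. Here, users start from uninduced cells, so the accumulation time belongs in the answer.

1. Add doxycycline to parallel cultures on staggered days, covering ten days or so, because stable nuclear antigens can take a week or more to plateau.
2. Include uninduced and antigen-negative cells, to reveal leaky expression and background.
3. Harvest together, fix in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. This stops presentation advancing during the assay.
4. Incubate 100,000 targets with 2,000 T cells for 18 hours and measure interferon-gamma. Titrate peptide alongside, since a saturated clone gives a false plateau.
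5. Report the first time above the uninduced control and the time of levelling off, extending the series if the response is still rising.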